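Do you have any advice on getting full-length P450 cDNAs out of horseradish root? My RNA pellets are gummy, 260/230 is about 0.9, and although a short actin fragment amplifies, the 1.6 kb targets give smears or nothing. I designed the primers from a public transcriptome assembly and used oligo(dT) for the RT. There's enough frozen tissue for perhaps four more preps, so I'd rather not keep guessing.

Your gummy pellets point to polysaccharide carryover, which inhibits reverse transcription. Degradation and wrong primers are the next suspects, and you can separate these without using more tissue.

1. Run your existing RNA on a gel. Two sharp rRNA bands mean it is worth cleaning by LiCl precipitation, while a smear means starting again.

2. Amplify about 1.5 kb of a housekeeping transcript from neat and tenfold diluted cDNA. Improvement on dilution indicates inhibitors, failure of both suggests short cDNA, and success points to your primers or low target expression.

3. If needed, extract one portion, about 100 mg ground frozen, in 1 mL of CTAB buffer at 65 °C (2% CTAB, 2% PVP, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA, fresh 2% mercaptoethanol). Extract twice with chloroform, precipitate overnight in 2 M LiCl at 4 °C, and wash with 70% ethanol. Aim for 260/230 above 1.8.

4. Reverse transcribe 1 µg with oligo(dT) and a thermostable enzyme at 50 to 55 °C. Use a proofreading polymerase, an annealing gradient and 35 cycles, then nested primers if bands are faint.

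Check your contigs against Arabidopsis homologues too, since horseradish is tetraploid and assemblies can merge copies. Testing the primers on leaf genomic DNA spares your root, though introns may lengthen the product. If cloning still fails, use RACE for doubtful ends or have the coding sequences synthesised.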